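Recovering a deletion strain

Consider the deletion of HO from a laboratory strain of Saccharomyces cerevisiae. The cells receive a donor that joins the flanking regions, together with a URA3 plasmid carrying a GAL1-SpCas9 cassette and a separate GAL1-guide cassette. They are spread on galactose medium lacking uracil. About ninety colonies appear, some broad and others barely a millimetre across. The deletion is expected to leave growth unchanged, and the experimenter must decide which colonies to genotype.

The choice begins with counting GAL1 promoters on the plasmid map. When there are two, small colonies are the better candidates.

One might expect edited cells to grow best because they are no longer cut. However, recombination between the repeated promoters tends to produce large colonies with little editing. The likely reason is that the rearranged plasmid retains URA3 but can no longer direct cutting. Cells with an intact plasmid are delayed by making nuclease and repairing DNA, however harmless the deletion.

Plate thinly so that crowding does not set colony size, and allow four to five days at 30°C. Take eight to twelve small, isolated colonies, noting their size before restreaking. Amplify the locus with primers outside the donor arms and sequence clean positives. Finally, remove the plasmid and confirm that growth matches the parent's.

The advantage varies by construct, so a new vector calls for genotyping several large colonies too. Plasmids with one GAL1 promoter also yield mixed sizes, but with no established link to editing.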